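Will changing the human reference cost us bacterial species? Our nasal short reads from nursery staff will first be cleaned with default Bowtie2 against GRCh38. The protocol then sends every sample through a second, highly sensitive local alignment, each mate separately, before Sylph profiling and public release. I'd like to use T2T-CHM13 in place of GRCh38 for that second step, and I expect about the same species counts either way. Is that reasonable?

Yes, make the switch. The large loss of species comes from adding the strict pass in the first place. When default-cleaned nasal reads go through Bowtie2 again with `--very-sensitive-local` and unpaired mates, Sylph's per-sample count falls to about a third, even though community composition looks much the same and viral simulations show next to no loss. That matters to anyone comparing once-filtered samples with twice-filtered ones.

Your protocol already includes that pass for every sample. Under those settings, the drop occurs with either reference, and richness does not differ significantly between them. It remains open whether the missing species are real or spurious, but your choice is the same in both cases.

The reference does matter for privacy. Even a strict pass against GRCh38 can leave enough human reads to reveal sex, and T2T-CHM13 is the better choice for release, though it is no proof of anonymity.

Run your second step against T2T-CHM13 throughout, throw out both mates when either aligns, and state both passes and their references alongside your counts.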